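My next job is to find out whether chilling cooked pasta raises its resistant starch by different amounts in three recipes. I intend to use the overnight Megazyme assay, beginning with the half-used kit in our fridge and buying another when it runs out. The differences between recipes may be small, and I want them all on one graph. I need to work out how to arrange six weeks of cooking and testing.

I should put the whole pasta comparison on one recorded lot of pancreatic α-amylase, even if that means ordering now and leaving the half-used kit for practice.

My reason comes from uncooked wheat wholemeal, where a lot change by itself can double apparent resistant starch while kit controls and purified high-amylose bread wheat starch stay about level. Cooked pasta may or may not respond that way, so I'll treat it as a risk to check. A good control value from each box would not be that check.

To use both boxes with different lots, I would need well-mixed samples of every recipe, fresh and chilled, plus one kit control. Each would be run in triplicate with both enzymes, with cooking, cooling time and everything else matched. Agreement within my precision would let me pool. A shift in the pasta, with or without one in the control, would not.

I'll make that comparison if I need to quote an exact fold increase. For the graph, I'm ordering six weeks' supply from one lot.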